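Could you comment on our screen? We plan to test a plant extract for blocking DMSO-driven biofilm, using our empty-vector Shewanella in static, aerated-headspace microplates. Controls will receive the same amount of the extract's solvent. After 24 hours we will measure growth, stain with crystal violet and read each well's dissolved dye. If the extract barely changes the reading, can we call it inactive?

Reply: Solvent effects would be most people's concern, but your controls match for those. My hesitation is that you measure more than your target, and unaffected material mutes a selective change. Biochemists see this when an enzyme alters only the few protein complexes bound to it, leaving the bulk apparently untouched.

Your target is the bottom film, and your bulk is the air–liquid ring. You could discard a good inhibitor because the ring persists.

So an unchanged total would not settle it. DMSO-driven growth can attach mainly to the bottom, while an empty vector can build enough ring to mask a twofold difference. Run the plasmid-free parent alongside, with and without DMSO and extract. Photograph stained wells from the side and below before dissolving anything, and grade each region, judging inhibition by the bottom.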